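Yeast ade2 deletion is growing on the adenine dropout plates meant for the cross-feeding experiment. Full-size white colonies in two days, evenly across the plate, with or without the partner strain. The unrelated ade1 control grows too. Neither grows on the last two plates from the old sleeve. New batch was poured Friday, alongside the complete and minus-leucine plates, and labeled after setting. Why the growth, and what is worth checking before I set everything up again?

The new plates almost certainly contain adenine, most likely because they are complete or minus-leucine plates that were mislabeled after setting. Two unrelated mutants growing only on that batch points to the medium, and white colonies mean plenty of adenine, since traces would give small red or pink ones. The other possibility is that the wrong dropout mix or an adenine supplement went into the flask.

To tell these apart, patch your ade2 strain, an Ade+ leu2 strain and a prototroph onto a plate from each of Friday's three stacks, and read them after two days at 30 °C. If another stack supports everything except ade2, those are your real adenine dropouts. If the leu2 strain alone fails on the suspect plates, they are minus-leucine. If no stack behaves as an adenine dropout, suspect the recipe and check which powder was used. Meanwhile, warn anyone using Friday's plates, because their selection may be wrong too.

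I would repour now, checking the dropout mix's ingredient list and marking the plates before pouring. Test one with each strain alone and an Ade+ control before setting up the full experiment. Wash the cells in water and plate lightly, since carried-over adenine supports a few divisions that can look like cross-feeding.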